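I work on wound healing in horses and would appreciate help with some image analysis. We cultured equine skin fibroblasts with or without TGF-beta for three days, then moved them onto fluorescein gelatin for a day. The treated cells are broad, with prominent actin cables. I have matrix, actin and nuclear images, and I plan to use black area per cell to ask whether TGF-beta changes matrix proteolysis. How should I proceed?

Those cables suggest your treated fibroblasts could be ripping the film, which would masquerade as extra proteolysis. Before processing anything, review coded images from both groups for clean-edged holes next to bright wrinkles. Trace these holes and wrinkles, record their area separately, and omit them when estimating background and measuring digestion. Threshold what remains uniformly, divide by the nuclei there, and state the fraction of cells omitted. This visual distinction is unproven, so repeat with GM6001, which should mostly remove digestion but spare rips. If the two remain indistinguishable, report that group as unquantifiable.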